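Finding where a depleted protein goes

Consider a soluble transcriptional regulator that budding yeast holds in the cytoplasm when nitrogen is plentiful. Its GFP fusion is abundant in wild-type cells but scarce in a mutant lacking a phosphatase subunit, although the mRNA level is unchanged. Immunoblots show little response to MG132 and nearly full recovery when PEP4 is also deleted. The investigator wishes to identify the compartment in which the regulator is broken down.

Recovery shows that the loss requires Pep4. It does not locate the loss, because vacuolar proteolysis also supplies the cell with amino acids. Interrupting it may alter TORC1 signaling and prevent a phosphorylation that condemns the protein. This mechanism remains a hypothesis of unknown generality, but even strong recovery can be indirect. Of the five steps below, the first two carry the most weight.

First, locate the recovered protein. Image the wild type, each single mutant and the double mutant with the vacuolar dye CMAC, and quantify vacuole and cytoplasm separately. Cargo that is delivered but cannot be digested should accumulate within the organelle.

Second, demonstrate delivery while the proteases are active. The compact GFP domain outlasts its fusion partner, leaving luminal fluorescence and a fragment of about 27 kDa. Calculate the released fraction as free GFP / (free GFP + full-length fusion). Vacuolar turnover predicts an increase in the phosphatase mutant and a decrease on deleting PEP4. A tagged transporter undergoing endocytosis confirms that the assay works.

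Third, compare electrophoretic mobility among the strains, before and after treating extracts with phosphatase. Diminished phosphorylation without Pep4 suggests that the signal for degradation has changed.

Fourth, examine single-cell distributions from independent cultures, since a blot cannot reveal recovery restricted to a subpopulation.

Fifth, test other routes. Establish that MG132 protects a known proteasome substrate, and follow the double mutant through a cycloheximide chase. Persistent decay suggests a second route, which can be examined by blocking both pathways. Because cycloheximide activates TORC1, compare untreated levels as well.

Vacuolar degradation is established when recovery is accompanied by vacuolar accumulation and Pep4-dependent release of GFP, as is typical of endocytosed membrane cargo. If the regulator reappears in the cytoplasm, its loss depends on vacuolar protease function, possibly indirectly, and the compartment remains unidentified. A report based on abundance alone should state both interpretations.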